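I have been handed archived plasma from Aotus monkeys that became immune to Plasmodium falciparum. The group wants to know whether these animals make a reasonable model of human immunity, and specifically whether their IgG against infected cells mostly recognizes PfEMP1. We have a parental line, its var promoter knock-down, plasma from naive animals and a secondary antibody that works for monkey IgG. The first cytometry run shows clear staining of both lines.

I am tempted to read the knock-down staining as a monkey response to other antigens. But that line likely retains some PfEMP1 whoever supplies the antibodies. With human sera, about half its signal may arise that way, so I could end up inventing a species difference.

I need a cleaner floor, and we have no SBP1 knockout. I will put intact, stage-matched trophozoites of both lines through 15 minutes at 37 °C with 10 µg/mL TPCK-treated trypsin, alongside PBS mocks, then add inhibitor, wash and stain. More enzyme would be a mistake, because RIFINs are said to tolerate this amount but are cleaved at 1 mg/mL.

Once uninfected-cell and naive-monkey backgrounds are subtracted, I will divide the trypsinized knock-down signal by the mock parental signal. That gives the other-antigen share, and one minus it gives PfEMP1.

This has little validation even in humans. I will pilot 0, 5 and 10 µg/mL and see whether both lines settle at a similar level. If the parent stays higher, I must consider incomplete digestion, resistant PfEMP1 or differences in other antigens.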